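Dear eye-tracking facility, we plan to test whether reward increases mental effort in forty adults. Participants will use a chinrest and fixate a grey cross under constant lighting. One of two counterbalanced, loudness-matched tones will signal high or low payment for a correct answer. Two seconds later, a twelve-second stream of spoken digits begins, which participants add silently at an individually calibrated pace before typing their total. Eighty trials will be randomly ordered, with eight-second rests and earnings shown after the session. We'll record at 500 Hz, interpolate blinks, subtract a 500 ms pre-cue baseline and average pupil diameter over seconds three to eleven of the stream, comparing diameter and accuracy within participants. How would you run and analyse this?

The main question is whether the averaging window captures effort during addition or something left over from another event. A brief tone produces a dilation that peaks after roughly one second and largely fades within three or four. The window opens five seconds after the cue, so little of that response should remain, and counterbalancing handles acoustic differences. Typing begins after the window closes, and withholding earnings removes responses to trial-by-trial payment.

Carryover into the next baseline could distort the subtraction. However, task-evoked dilation mostly subsides within several seconds, against an eight-second rest, and random ordering spreads any remainder across both conditions. Because the baseline precedes the cue, it cannot absorb part of that trial's reward effect.

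A ceiling also seems unlikely. Arithmetic typically widens the pupil by a few tenths of a millimetre, while ordinary indoor lighting leaves roughly two millimetres or more of room. Individual pacing should keep the task from being trivial or hopeless. Eighty trials of roughly 25 seconds take about 35 minutes, so some fatigue is likely, but it should affect both payment levels similarly. Blinks lasting a few tenths of a second are short enough to interpolate within an eight-second average.

Reward could also sustain arousal without changing how hard people work. The accuracy comparison already helps here: greater dilation with better performance would support increased effort, whereas dilation alone would be more ambiguous.

I am fairly confident that none of these risks warrants a change, so go ahead as planned. Calculate each participant's high-minus-low difference in baseline-corrected diameter and in accuracy, and interpret the two together.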